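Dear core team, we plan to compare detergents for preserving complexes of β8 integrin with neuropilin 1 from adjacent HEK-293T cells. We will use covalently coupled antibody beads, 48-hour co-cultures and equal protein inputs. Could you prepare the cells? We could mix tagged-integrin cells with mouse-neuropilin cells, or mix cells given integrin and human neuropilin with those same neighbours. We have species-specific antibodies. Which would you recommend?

Antibody shedding from the beads is the usual concern on such blots, but your covalent coupling should keep it low.

The larger issue is that your first option tests a component in isolation. Binding often leans on adjoining parts for extra contacts or correct positioning. In one antitrypsin variant, for example, trimming the tips of its sugar chains removes another sugar's benefit to elastase binding, probably because that sugar acts through them.

For β8, the supporting part is known to be neuropilin in its own cell. Without adding it, you would probably detect no capture from neighbours, and might reject every detergent as too harsh.

Please choose the second option. We will transfect integrin with human neuropilin, keep mouse neuropilin exclusively in the neighbours, and mix after 24 hours. Blot for the mouse protein, since only it reports association between cells, and divide by recovered integrin. For each detergent, include no-bait, empty-vector neighbour and combined-lysate controls, and rank only signals that exceed them.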